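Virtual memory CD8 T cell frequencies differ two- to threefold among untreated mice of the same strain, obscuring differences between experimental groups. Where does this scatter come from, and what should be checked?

The likeliest sources are age and inconsistent gating, followed by changes in the rest of the CD8 pool. Young, matched B6 mice usually cluster fairly closely, at roughly 10 to 20% of splenic CD8s, so a threefold spread deserves a look before you add animals.

Start by plotting your existing values against age, staining day, sex and cage. Virtual memory frequency climbs substantially with age, so match young adults within a week or two. Clustering by day points to processing or staining, while clustering by cage suggests litter, supplier or microbial exposure. Check the substrain too, and look for fight wounds or dermatitis in outliers.

Next, review the gates. CD44 and CD122 are continuous, so small shifts move the percentage considerably, and without CD49d you also count antigen-experienced cells. Gate live, single, CD3+ CD8+ cells, then CD44hi CD49dlo, and confirm high CD122. Put CD49d and CD122 on bright fluorochromes, stain equal cell numbers with one master mix, and keep the tissue and processing time constant. The quickest technical check is to stain a few spleens in triplicate and gate them blind. Replicates should agree within a percentage point or two.

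In B6 spleen, that gate also holds Ly49+ regulatory CD8s, which tend to peak in middle age and vary widely in old mice, so they can blur group differences. Add anti-Ly49 (clone 14B11) and count both fractions in each mouse. This may not hold in every colony, so check whether the Ly49-negative virtual memory values are actually tighter.

Then compare absolute numbers per spleen. Fewer naive cells or an expansion of CD49dhi cells will change the frequency even when the virtual memory pool is stable. In old mice, individual CD8 clones can expand enough to produce striking outliers, which a TCR V-beta panel will often reveal.

If the spread survives these checks, it is probably biological, possibly reflecting differences in IL-15, IL-4 or type I interferon exposure. Use cohoused, sex-matched littermates, include every group on each staining day, and account for cage and day in the analysis. For treatments or inducible deletions, a baseline bleed lets you balance groups and follow each mouse's change. Otherwise, size the study from your own variance: with a 30% coefficient of variation, detecting a 50% increase takes roughly seven to ten mice per group.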